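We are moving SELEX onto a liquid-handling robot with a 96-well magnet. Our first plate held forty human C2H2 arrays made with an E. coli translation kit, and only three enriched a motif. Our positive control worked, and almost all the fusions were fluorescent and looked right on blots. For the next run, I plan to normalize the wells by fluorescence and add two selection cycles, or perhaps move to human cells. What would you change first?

Change to wheat germ extract first. Whether you pipette by robot or by hand, expect motifs from around half of such arrays, against a tenth with bacterial translation and a sixth with human lysate. Normalizing brightness is unlikely to help, since fluorescence and blots only reveal failed expression.

Reclone into an SP6 vector with N-terminal eGFP, and budget 5 µL of coupled transcription-translation reaction per well per cycle. Those odds are rough, so run some matched bacterial preparations on the same plate and count reproducible motifs. Try human lysate on whatever still fails.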